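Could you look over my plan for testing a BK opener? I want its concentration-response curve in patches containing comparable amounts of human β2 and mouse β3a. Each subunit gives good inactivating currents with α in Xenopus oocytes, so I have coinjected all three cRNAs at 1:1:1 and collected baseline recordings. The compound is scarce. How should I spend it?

Save it until you have calibrated the mixture, or you will mostly measure its action on β2 channels. Equimolar coinjection yields β2-like currents, although mouse β3a is potent alone and inactivates two to three times faster. Check your baselines for a nearly absent slow tail.

1. Make both β cRNAs in parallel. In one oocyte batch, keep β2:α near 1:1 and supply 4, 8, 12 and 24 times as much β3a as β2. Include single-β controls.
2. Remove inactivation from inside-out patches with timed, calcium-free pulses of 0.05 mg/ml trypsin. Measure steady current at +160 mV in 10 µM calcium, and divide by its final value to get f.
3. Obtain each control's τ from f = [1 − exp(−t/τ)]^n, expecting n near four. Set a = exp(−t/τ2) and b = exp(−t/τ3).
4. Convert each β3a excess R into a β2 share, p = s/(s + R). Fit one s across all mixes under random mixing, f = [1 − pa − (1 − p)b]^4, and then under segregation, f = p(1 − a)^4 + (1 − p)(1 − b)^4.

Take s from the model with better residuals, and test your opener near R = s, where the effective shares are equal. Recalibrate if stocks or oocytes change.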